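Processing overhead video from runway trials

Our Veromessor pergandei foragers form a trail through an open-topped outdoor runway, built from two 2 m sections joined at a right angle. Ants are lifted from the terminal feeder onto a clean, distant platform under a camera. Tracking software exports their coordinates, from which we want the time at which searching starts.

The usual script stops at the first sharp turn, but after an angled runway that turn may reproduce the joint, even on a clean, unfamiliar platform.

1. Disable automatic truncation and export five minutes, so that later headings survive.

2. Align the video with north and overlay the runway, feeder on release point, to obtain predicted bearings. Allow each section ±arctan(half-width/length).

3. Segment at turns greater than 60° lasting at least 20 cm. Apply no filter for proximity to the joint, because ants may switch some 0.8–1.6 m into the run.

4. Measure headings from each segment's origin and test successive segments across ants. Rayleigh's Z is the ant count times the squared mean resultant length. Time search from the first scattered segment, provisionally if ants are few.

5. For clustered headings, compare the mean's 95% confidence interval with the section, joint, nest and release bearings. Agreement with the nestward section supports retracing.

6. Run a paired circular test against nest bearings recalculated at each turn, to check for direct homing.

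Evidence is sparse, so validate this rig against a straight runway.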